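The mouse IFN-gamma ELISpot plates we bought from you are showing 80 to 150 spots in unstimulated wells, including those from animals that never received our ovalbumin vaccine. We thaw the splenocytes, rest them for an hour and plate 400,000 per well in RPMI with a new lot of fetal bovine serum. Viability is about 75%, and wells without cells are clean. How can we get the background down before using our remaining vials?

The new serum lot is the likeliest cause, since some lots stimulate splenocytes nonspecifically. Stressed and dying cells come next, given the 75% viability and short rest, and 400,000 cells per well will magnify either problem. Clean cell-free wells make the plates and detection reagents unlikely sources.

Use one unvaccinated vial to separate these causes. Thaw it quickly into warm serum-free medium containing DNase, wash twice, and divide it between the new serum, a previously good lot and a serum-free ELISpot medium. Rest each portion for either one hour or about four hours, then wash, strain and recount. Plate 200,000 and 400,000 live cells per well in duplicate, prioritizing the serum comparison if cells are short. Include concanavalin A wells at about 2 µg/mL to confirm that the cells still respond.

If only the new serum gives background, replace it throughout, including in the thawing medium. If the longer rest helps, adopt it, but avoid resting overnight because mouse splenocytes survive poorly. Aim for fewer than about 10 to 20 spots per well.

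If every condition stays high, try dead cell removal and run fresh naive splenocytes alongside. Quiet fresh cells implicate the frozen stock, while high counts in both suggest contaminated medium or a colony infection. Confirm the ovalbumin response with one vaccinated vial before thawing the rest.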